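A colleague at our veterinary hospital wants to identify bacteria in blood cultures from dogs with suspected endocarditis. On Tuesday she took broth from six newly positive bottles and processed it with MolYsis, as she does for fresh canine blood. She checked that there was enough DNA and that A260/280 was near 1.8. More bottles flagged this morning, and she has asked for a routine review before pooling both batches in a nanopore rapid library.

Tuesday's extracts should wait until their A260/230 is known. Host-depleted broth can give DNA that looks acceptable by A260/280 yet quickly destroys pores, probably through contaminant carryover. Beads may not rescue it, and every barcode depends on the same pores.

Depletion suits fresh blood, but in a positive bottle the bacteria have already multiplied. With a host fraction h, the best possible gain is 1/(1−h). If a little over a third of the bases are canine, she is risking the run for roughly 1.6 times the data.

For today's bottles, she should take 1–1.5 mL of broth directly through the QIAamp BiOstic Bacteremia protocol, which removes inhibitors, with no preliminary spin or wash. Extracts below 2.2 for A260/230 or 1.8 for A260/280 need a 1.8× AMPure XP cleanup and must pass on remeasurement. She can then barcode 200 ng each, measured by fluorometry, and filter out reads matching the dog genome.

This advice rests on limited experience with human cultures, so she should measure the canine fraction and follow pore survival in her first run.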